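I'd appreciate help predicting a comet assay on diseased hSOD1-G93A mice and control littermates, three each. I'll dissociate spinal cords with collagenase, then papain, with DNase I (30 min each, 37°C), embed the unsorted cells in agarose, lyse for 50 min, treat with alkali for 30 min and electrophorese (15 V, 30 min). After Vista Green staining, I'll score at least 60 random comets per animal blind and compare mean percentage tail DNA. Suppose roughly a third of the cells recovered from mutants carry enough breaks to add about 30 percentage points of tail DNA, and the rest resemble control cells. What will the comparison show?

I'll begin with the arithmetic: a third of the cells gaining 30 percentage points raises the mean by about 10 points. If I imagine getting no difference despite normal-looking controls, could averaging be responsible? The other two thirds would each have to fall about 15 points below control values to cancel the increase. They are stated to resemble controls, so averaging dilutes the effect but cannot erase it.

Working further back, the step I can least see is the hour of dissociation. Fragile damaged neurons could be lost, or breaks repaired, without the littermate samples revealing it. That could make the result underestimate damage in the intact cord. Here, though, the damaged third is defined among the cells recovered, so those losses are already accounted for. Digestion could also add breaks, particularly if DNase enters leaky cells, but the baseline would need to reach roughly 60 to 70% tail DNA to compress a 30-point increase seriously. Intact membranes exclude DNase, EDTA in the usual lysis buffer stops it, and such a baseline would be obvious in controls.

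Could I simply miss the damaged cells? Among 60 comets I expect about 20, give or take four, which adds only about two points of uncertainty to each mutant's mean. With three mice per group, the overall standard deviation between animals would need to reach roughly four to five points for a 10-point difference to miss conventional significance. That is possible, but it would not change the expected effect.

I therefore expect mutants to average about 10 percentage points more tail DNA, for example 20% against a control value of 10%. Their individual comets should show a control-like majority and a shoulder or second cluster about 30 points higher, indicating increased damage in a subset of recovered cells whose type this assay doesn't identify.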